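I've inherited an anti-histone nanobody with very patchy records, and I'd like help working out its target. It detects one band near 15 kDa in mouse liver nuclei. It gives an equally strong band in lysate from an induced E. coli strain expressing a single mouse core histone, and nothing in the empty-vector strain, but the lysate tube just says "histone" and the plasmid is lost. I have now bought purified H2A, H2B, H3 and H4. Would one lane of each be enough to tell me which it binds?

Yes, load the four histones individually and see which one reacts. Use about 0.5–1 µg per lane, with liver extract and the induced lysate as positive controls and empty-vector lysate as the negative. Stay with the blotting conditions that already work, check transfer with Ponceau, and leave the nanobody off a duplicate strip to reveal background from detection reagents.

That layout can mislead when the only known signal comes from a sample containing several histones. Partners such as H2A and H2B run close together and can apparently rebuild a shared surface on the membrane, so a nanobody may detect the extract while missing each isolated chain. Your bacterial lysate removes that concern. E. coli has no core histones of its own, and this strain makes only one, so the nanobody already binds without a histone partner. You have no need for paired lanes or partner overlays.

Assign the target from the purified lane that gives a band at the expected position. If two react, compare dilution series and check the purity of those stocks before reporting cross-reactivity.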